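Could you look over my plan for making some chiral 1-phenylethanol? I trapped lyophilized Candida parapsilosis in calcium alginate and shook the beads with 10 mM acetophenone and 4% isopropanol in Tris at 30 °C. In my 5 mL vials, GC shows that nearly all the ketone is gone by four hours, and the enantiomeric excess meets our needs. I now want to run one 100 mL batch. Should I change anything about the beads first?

Keep your calcium beads. The gelling ion deserves a second look when this yeast reduces a ketone sluggishly and leaves much of it unreacted after a day. Fresh beads set in zinc chloride can take such a reaction substantially further. Your ketone is almost consumed in four hours, however, and on substrates that easy, zinc and calcium beads finish at about the same conversion. There is nothing for a switch to recover.

For 100 mL, use 30 g of washed beads in 25 mM Tris at pH 7.0, with 1 mmol of acetophenone (about 120 mg) and 4 mL of isopropanol. If your vials used a different bead loading, carry that proportion over instead. Keep the bead diameter the same, since larger beads lengthen the diffusion path, and shake at 30 °C so that all the beads keep moving.

Take GC samples at two and four hours, continuing to eight if the larger flask lags. Once conversion levels off, strain out the beads, extract the alcohol and confirm its enantiomeric excess.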